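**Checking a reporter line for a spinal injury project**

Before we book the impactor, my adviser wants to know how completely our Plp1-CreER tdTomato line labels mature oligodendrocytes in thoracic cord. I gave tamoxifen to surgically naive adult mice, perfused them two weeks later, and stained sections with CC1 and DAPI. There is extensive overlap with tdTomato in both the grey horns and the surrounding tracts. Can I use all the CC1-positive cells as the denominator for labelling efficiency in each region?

**Best answer**

Yes, that denominator is appropriate in both regions.

The deciding detail is that your mice were surgically naive. Once a cord has been contused, nearby grey matter neurons may show CC1 staining within a day, and overlap with CC1 there no longer establishes that a signal belongs to oligodendrocytes. That situation calls for independent identification with SOX10 and NeuN. Your tissue has no lesion to bring on the change, so there is no reason to distrust the standard marker or restain these slides.

Choose fields systematically at the same thoracic levels in every animal. Tag the nucleated CC1-positive cells before viewing tdTomato, so that the bright reporter does not steer your selection. Then turn on the red channel and score each tagged cell body, ignoring labelled processes that merely pass over it.

Efficiency is 100 × double-positive cells ÷ all CC1-positive cells. Work it out for grey and white matter in each mouse, and give your adviser the mean and spread across animals as the line's efficiency in uninjured cord.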